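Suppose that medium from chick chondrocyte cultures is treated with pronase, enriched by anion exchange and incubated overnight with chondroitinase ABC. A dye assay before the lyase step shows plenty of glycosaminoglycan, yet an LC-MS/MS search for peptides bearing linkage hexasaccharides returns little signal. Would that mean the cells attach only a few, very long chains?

Each attached chain leaves one remnant. If I(n) is the intensity of remnants with n sugars, including sulfated and sialylated forms, then total signal T ≈ I(6) + I(8) + I(10) + I(12) + I(14).

Your search measures only I(6) = fT, where f is the hexasaccharide share. Weak signal can therefore reflect low f or low T.

In rat insulinoma preparations, co-purified nucleic acids can inhibit the lyase, leaving mostly octasaccharides and lowering f. That is a risk for chondrocytes too. Before inferring chain numbers, search all five sizes and calculate f. If longer forms are substantial or signal stays poor, treat fresh material with nuclease, heat-inactivate, wash and then digest.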